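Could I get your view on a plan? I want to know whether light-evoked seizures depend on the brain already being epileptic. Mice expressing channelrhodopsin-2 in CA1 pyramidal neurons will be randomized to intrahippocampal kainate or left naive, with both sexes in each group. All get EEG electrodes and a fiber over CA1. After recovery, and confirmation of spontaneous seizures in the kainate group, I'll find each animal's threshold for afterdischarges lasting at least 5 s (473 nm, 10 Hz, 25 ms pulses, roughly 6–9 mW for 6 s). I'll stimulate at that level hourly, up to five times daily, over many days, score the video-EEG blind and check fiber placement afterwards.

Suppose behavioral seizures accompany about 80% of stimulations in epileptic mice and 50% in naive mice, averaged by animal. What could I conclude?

The tempting reading is that a healthy brain produces behavioral seizures on half of stimulations and epilepsy raises this to 80%. If that proved wrong despite good randomization, blind scoring and correct fiber placement, the likeliest cause would be something those checks cannot see: the naive mice changing during the experiment.

Repeatedly evoking hippocampal afterdischarges, several times daily over many days, is a kindling protocol. Initially brief discharges with little behavioral accompaniment lengthen, spread and eventually produce convulsions, and optogenetic stimulation can do this as electrical stimulation does. Threshold finding starts the process. A few stimulations might matter little, but dozens of afterdischarges are enough to make substantial kindling likely. The 50% could therefore combine almost no behavioral seizures early with nearly 80% late, while the epileptic mice respond from the outset. Averaging by animal erases that trajectory, and an absence of spontaneous seizures would not exclude it, because kindled animals usually have none.

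Kainate can also kill CA1 neurons, changing how much tissue the light recruits. Titrating each mouse to an afterdischarge partly handles this, and cell loss would tend to weaken stimulation in the epileptic group, so it is an unlikely explanation for their higher rate. Thresholds should still be reported.

The supportable conclusion is that prior kainate-induced epilepsy is unnecessary for light-evoked behavioral seizures under repeated stimulation, and that it increases their overall frequency. The result would not show that an unaltered brain responds half the time, and it probably understates the initial difference. Seizure probability, severity and afterdischarge duration should be analyzed against cumulative afterdischarge number, including threshold testing, with the first session as the main comparison. Naive mice will most likely start with few behavioral seizures and acquire them over days, whereas a steady 50% from the first stimulations would support susceptibility without prior remodeling.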